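Calcium imaging through a mouse's skull is meant to report neural activity. Yet running can brighten the image even with a calcium-insensitive fluorescent protein, possibly because vessels narrow and less blood absorbs the light. Control mice carrying that protein expose the artifact. In general, a detector cannot tell the target's signal from anything else affecting the same wavelengths.

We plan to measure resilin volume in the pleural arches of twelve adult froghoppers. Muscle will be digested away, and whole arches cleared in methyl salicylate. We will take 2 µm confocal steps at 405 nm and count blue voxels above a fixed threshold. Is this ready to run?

Not yet. Blue stands for resilin as brightness stood for activity, and the second contributor, corresponding to blood, is chitinous cuticle. It also fluoresces blue at 405 nm, so the count will tend to overstate resilin. Here the overlap can be sidestepped by giving the target another colour.

1. Photograph each unstained arch under wide-field ultraviolet.
2. Before clearing, stain overnight in 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100.
3. Image resilin at 488 nm, collecting 520–580 nm. Set the offset on an unstained arch.
4. Image cuticle at 405 nm, collecting 410–465 nm.
5. Check the stained regions against the photographs, and count resilin from the dye channel only.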